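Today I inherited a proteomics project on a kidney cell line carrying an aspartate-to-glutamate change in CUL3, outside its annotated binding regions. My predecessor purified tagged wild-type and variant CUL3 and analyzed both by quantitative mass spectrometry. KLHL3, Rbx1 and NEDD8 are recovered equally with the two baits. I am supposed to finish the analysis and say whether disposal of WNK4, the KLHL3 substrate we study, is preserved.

These spectra tell me that the complex is built. They leave open whether KLHL3 holds WNK4 when it sits on this scaffold, and better quantification of the subunits cannot settle that. I could report full activity for a ligase that has almost none.

First I need WNK4 levels with empty vector, wild type and variant, using matched expression and a nonsaturating dose at which wild type clearly lowers it. Then comes the essential change, which is to make KLHL3 the bait in all three backgrounds. I will divide WNK4 intensity by KLHL3 intensity in each eluate. A short proteasome block should even out the inputs, since accumulated WNK4 could otherwise disguise a weak interaction. A lower ratio with the variant than with wild type would point to poor capture.

I also want separate CUL3 and KLHL3 knockdowns in this line and several wild-type lines. If verified knockdown raises WNK4 only in the controls, the pathway is probably already off in ours.

Little is known about how often scaffold variants behave this way, so I will leave the call open until then.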